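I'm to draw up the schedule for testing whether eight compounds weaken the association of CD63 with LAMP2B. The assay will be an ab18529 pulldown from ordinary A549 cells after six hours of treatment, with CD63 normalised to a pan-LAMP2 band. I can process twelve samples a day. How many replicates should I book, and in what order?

Any replicate count assumes I know whose complex I'm measuring, and here one antibody must distinguish between splice variants that are mostly the same protein. If it takes both, the readout blends their interactions. Good precision would then tell me nothing about which variant a treatment had affected.

LAMP2A is also in these cells, and it associates with CD63 and Alix. A compound that disturbed only LAMP2A could score as a LAMP2B hit, and my pan-LAMP2 band would conceal the mixture because the isoforms run together.

Since ab18529 can pull down substantial LAMP2A, probably by cross-reacting, the first week goes to untreated cells. I'll run ab18529, anti-LAMP2A ab18528, pan-LAMP2 and IgG pulldowns, and probe each with both isoform antibodies. Finding LAMP2A in the ab18529 eluate will mean setting aside time to obtain an exon 9A knockout and repeat the pulldown, with LAMP2B and CD63 verified in the input. If CD63 vanishes, I have no LAMP2B signal to screen. If it persists, and requires LAMP2B, I'll screen in that knockout and set the replicate number from its day-to-day variation.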